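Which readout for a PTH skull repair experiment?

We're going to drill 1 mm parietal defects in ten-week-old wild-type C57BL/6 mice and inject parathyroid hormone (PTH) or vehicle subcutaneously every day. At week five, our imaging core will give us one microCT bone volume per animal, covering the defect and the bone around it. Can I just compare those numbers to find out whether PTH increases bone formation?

Best answer: Compare bone volume between the PTH and vehicle groups, using the same region and threshold for every skull.

A single microCT total can miss an effect when a manipulation reaches only some of the places where bone forms, as with a Cre driver that largely skips the dural surface. You are giving systemic PTH to wild-type mice. That increases new bone on the outer surface, at the leading edge and on the dural surface, and pooled microCT detects the gain. Go ahead as planned, and report the difference with its confidence interval.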